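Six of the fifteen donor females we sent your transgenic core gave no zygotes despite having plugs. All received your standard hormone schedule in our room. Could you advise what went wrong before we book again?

The likeliest explanation is that those six did not ovulate in response to the hormones, since a plug only confirms mating. The quickest check is our collection record: no eggs suggests failed superovulation, whereas unfertilized eggs point to the males or timing. These are the causes we would consider, in order.

1. An injection may have leaked or entered the gut or bladder, or an aliquot may have lost potency. Check whether the failures share an operator, day or tube. Small ovaries and a thin uterus implicate the PMSG, while large unruptured follicles implicate the hCG. Use single-use frozen aliquots, thawed just before an experienced person injects them.

2. The donors may have been at an unfavorable age. Compare their ages and weights with those of the nine that worked. C57BL/6 females usually respond best at three to four weeks, while adults vary with cycle stage. Allow shipped animals about a week to settle.

3. The males may be subfertile or overused, which becomes the leading explanation if eggs were present. Match each failure to her stud. Use proven, singly housed males aged about two to eight months, rested for several days to a week, with one female each.

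4. Your light cycle may differ from the one our schedule assumes. A typical regimen is 5 IU PMSG followed 46 to 48 hours later by 5 IU hCG, given before the natural LH surge, usually around midday to early afternoon with lights on at 06:00. Verify the actual timer settings and check for light at night.

Before booking a full session, try five or six donors with fresh hormones and proven studs, recording total and fertilized eggs for each female. An occasional nonresponder is normal, but 40 percent is high. If the trial also fails, ask us about priming half of one batch in our facility, which would separate a donor problem from a room or technique problem.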